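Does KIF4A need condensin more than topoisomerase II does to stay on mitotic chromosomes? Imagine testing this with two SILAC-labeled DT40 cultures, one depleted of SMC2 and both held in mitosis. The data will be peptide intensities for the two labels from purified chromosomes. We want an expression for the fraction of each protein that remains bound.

Isolate separately and mix equal DNA whenever a cell-mixed sample's raw histone ratios shift together. Signal scales with DNA recovered times protein per DNA, so matching DNA leaves the quantity we want. Matching cells instead makes these depleted chromosomes seem to lose nearly half their histones. Dividing by H4 ought to cancel that, yet alone it fails, for unknown reasons. Evidence is limited, so verify that histones balance after DNA matching. Then, using depleted/control ratios, report:

Fraction remaining = protein ratio / H4 ratio.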